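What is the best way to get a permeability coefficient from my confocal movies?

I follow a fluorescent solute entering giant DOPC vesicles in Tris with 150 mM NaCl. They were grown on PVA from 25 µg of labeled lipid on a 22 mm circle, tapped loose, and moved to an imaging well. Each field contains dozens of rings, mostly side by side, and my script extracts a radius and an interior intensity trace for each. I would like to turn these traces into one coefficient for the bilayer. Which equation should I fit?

Remake the sample with about a fifth of the lipid and detach it by gentle pipetting before you fit anything. The usual equation assumes a sphere whose whole surface faces the bath. Your adjoining rings are probably clusters, in which neighbors cover part of each membrane and solute may cross several bilayers. Their filling rates would reflect packing as well as permeability.

The clusters arise during preparation. With 150 mM NaCl, lipid swells on PVA into tightly spaced hemispheres that stay attached to the film. Tapping, which works well in dilute buffer, breaks these off in groups. Sonicating your existing sample will not rescue it, because that produces smaller vesicles carrying tubules and debris.

1. Spin 5% PVA (molecular weight about 145,000) onto plasma-cleaned glass and give it 30 minutes at 50°C.
2. Cover your circle uniformly with 5 µl of 1 mg/ml labeled DOPC. This gives about 1.3 µg/cm², so the vesicles can develop apart.
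3. Leave it under vacuum for two hours or longer, then add 1 ml of buffer for about an hour at room temperature.
4. Inspect the film plane and a plane a few micrometers above it for crowded domes.
5. Without knocking the chamber, ease 200 µl of buffer in and out of a tip held just over the surface.
6. Treat the imaging well with 3 mg/ml beta-casein for five minutes to stop vesicles bursting, and load it with a cut tip.

You want isolated vesicles about 10–100 µm wide with no visible defects. The yield has not been quantified, so check the well and adjust. Use less lipid if groups persist, and pipette more softly if you see tubules.

For isolated spheres in a constant bath, fit the inside-to-outside intensity ratio to 1 − A exp(−kt), where A allows for filling before the first frame. The permeability is then P = kR/3, with R the radius.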